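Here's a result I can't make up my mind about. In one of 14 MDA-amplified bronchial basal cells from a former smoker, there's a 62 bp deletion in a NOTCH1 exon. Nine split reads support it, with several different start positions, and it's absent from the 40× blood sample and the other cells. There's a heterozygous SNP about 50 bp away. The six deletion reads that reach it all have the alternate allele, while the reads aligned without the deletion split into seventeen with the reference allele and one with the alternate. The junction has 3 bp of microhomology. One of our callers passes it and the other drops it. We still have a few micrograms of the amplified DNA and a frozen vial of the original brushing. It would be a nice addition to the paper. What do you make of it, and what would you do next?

I think it's probably real. The deletion tracks one haplotype, and that haplotype is almost entirely deleted, whereas an MDA artifact would usually leave plenty of intact copies. I'd tolerate the lone intact alternate read, since mismapping or mis-clipping can make a real deletion read look like reference. Two or more, or any deletion read with the reference allele, would count against it. The remaining doubt is a very early MDA chimera, since neither varied start positions nor 3 bp of microhomology excludes one.

I'd take these steps in order:

- Realign the reads to both the normal and deleted sequences, checking whether the odd read really contains deleted bases. Look up why the second caller drops it, as 62 bp falls awkwardly between indel and structural variant calling. If it demands perfect linkage to the SNP, that one read would explain it.
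- PCR across the deletion and SNP in the amplified DNA, with blood and another cell as controls, and sequence deeply. Substantial intact alternate haplotype would favor an artifact. Finding the junction only confirms that it's in the MDA product.
- Run junction-specific ddPCR on unamplified DNA from the brushing, which is your independent test. About 100 ng represents 15,000 cells. Extract and aliquot it before making any junction amplicon, because carryover would look like validation.

A positive brushing with negative blood confirms it. A negative is inconclusive, since the clone could be tiny. In that case, report it as a phase-supported candidate in one cell, without resting a claim about NOTCH1 selection on it.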